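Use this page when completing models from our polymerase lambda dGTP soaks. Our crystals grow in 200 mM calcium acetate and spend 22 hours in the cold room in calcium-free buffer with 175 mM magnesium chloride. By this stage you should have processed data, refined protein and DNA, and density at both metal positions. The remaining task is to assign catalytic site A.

1. List all cations used, then build site A as 0.7 calcium and 0.3 magnesium. Growth calcium can still dominate after a day of soaking.

2. Do this even with pure magnesium at site B and plentiful product, and refine those independently. Site B can exchange on its own, and product reflects the entire soak.

3. Limit the summed occupancy to one, keep B-factors near ligand values, and try several starts, because occupancy and B-factor compensate for each other.

4. Cross-check by refining calcium alone to occupancy p. Its share of a full site is about (18p − 10)/8, since it has 18 electrons against 10 for magnesium or sodium.

5. Inspect loosely restrained distances. Magnesium gives about 2.1 Å, but 2.3-2.5 Å fits either calcium or sodium.

6. Seek an anomalous peak, which favors calcium. Its absence matters only when sulfur or phosphorus is detectable.

7. Record approximate values. Our default ratio is thinly supported, so without excess scattering, accept magnesium, sodium, or a vacancy as the density warrants.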